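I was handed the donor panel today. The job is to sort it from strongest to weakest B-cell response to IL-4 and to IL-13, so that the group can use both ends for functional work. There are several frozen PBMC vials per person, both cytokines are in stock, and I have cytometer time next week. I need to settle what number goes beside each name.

The natural first move is a brief cytokine pulse and a pSTAT6 stain. However, that could put weak responders near my top. Some people make more of a shortened IL-13Rα1, which still gets STAT6 phosphorylated but interferes with the gene induction that should follow. More replicates would only sharpen the wrong ranking.

I need a later output, so I will use CD23. I will negatively select B cells, give them 20 ng/mL cytokine or nothing, and stain about 24 hours later. My number is the treated minus untreated percentage of CD23-positive cells in the live CD19 gate. Freshly isolated cells cannot be my baseline, because their CD23 is variable and fades in culture.

First I should try several doses at 24 and 48 hours to avoid a ceiling. I will still collect 30-minute pSTAT6 as supporting information, and rethaw both ends of the ranking.

The donor evidence is slim and concerns IL-13. IL-4 can bypass this receptor through the common gamma chain, so I will plot CD23 against pSTAT6 separately for each cytokine.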